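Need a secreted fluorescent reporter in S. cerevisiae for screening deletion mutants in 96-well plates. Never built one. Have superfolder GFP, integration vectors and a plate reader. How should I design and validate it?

I'd integrate a single copy of sfGFP behind the TEF1 promoter, fused directly to the Ost1 signal peptide with its cleavage site intact, with a small C-terminal epitope tag and the CYC1 terminator. Use a neutral locus such as HO and a marker other than the collection's kanMX. Ost1 drives cotranslational ER entry, so sfGFP doesn't need the alpha-factor pro region, which in S. cerevisiae tends to increase its loss to the vacuole through the sorting receptor Vps10. Leader rankings vary with the protein and setup, so before committing, compare yield and processing with Ost1 plus the pro region and with the full alpha-factor leader, keeping the Kex2 site in both.

Grow cells in low-fluorescence synthetic medium without riboflavin and folic acid, buffered to about pH 6.5, because YPD fluoresces and acid quenches GFP. Start with 500 µL in shaken deep-well plates at 30 °C, inoculated at OD600 0.1 and grown for 16 to 24 hours. Measure OD, spin at 3,000 g for five minutes, and move 100 µL of supernatant into black plates. Add Tris pH 8 to 100 mM and read at about 485 nm excitation and 515 nm emission, bandwidths permitting.

Before screening, I'd run these checks:

- Compare several transformants with the untagged parent, aiming for a signal several times background that dilutes linearly.
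- Include sfGFP without a leader, to show how much signal comes from lysis.
- Blot medium and cells to check processing, expecting about 27 kDa plus the tag.
- Shift washed sec18-1 reporter cells to 37 °C in fresh medium alongside wild type. Secretion should stop in the mutant.
- Run a whole wild-type plate to find edge effects, aiming for variation below about 15%.

Introduce the reporter by plate-based transformation for a few dozen mutants, or by SGA mating for the whole collection. Screen in triplicate with controls on every plate, subtract background, and normalize to OD and the plate median. Read washed cells too, to separate poor expression from retention. Slow growers and leaky cell wall mutants are the usual false hits, so confirm candidates in freshly made deletions. Vps10 diverts some sfGFP even with Ost1 alone, so vacuolar sorting mutants may score high without secreting more in general.

If the signal is too weak, try TDH3 as the promoter, then switch to secreted NanoLuc for much greater sensitivity.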